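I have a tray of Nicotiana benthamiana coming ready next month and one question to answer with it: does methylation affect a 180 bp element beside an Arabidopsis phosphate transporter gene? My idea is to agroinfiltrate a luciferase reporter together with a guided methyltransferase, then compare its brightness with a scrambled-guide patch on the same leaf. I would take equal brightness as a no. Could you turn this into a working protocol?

The light from each patch comes from DNA that has spent days inside plant nuclei, where you cannot assume it stays unmethylated. Your comparison measures only what the fusion changes beyond that baseline. In these leaves, a reporter with no noticeable gain from a methyltransferase can dim markedly under targeted demethylation. Whether the leaf has already saturated the response or the fusion is too weak is unsettled. The contrast is known for one methylation-activated element, so regard your own element's starting state as unknown and test both directions.

First, assemble the element, a 35S minimal promoter and luciferase in a construct that also carries a guide and UBQ1-driven dCas9-TET1cd, which oxidizes 5-methylcytosine. Build separate versions targeting the left end, middle and right end. A single poorly chosen guide can miss the response.

Next, prepare four controls: catalytically dead TET1cd, dCas9 alone, a scrambled guide, and a reporter with the methylation-independent LAP1 element. Infiltrate everything alongside the methyltransferase treatments, spray with luciferin, and image. Compare active with dead TET1cd for each guide.

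Should the images be ambiguous, bisulfite-sequence the reporter from scrambled-guide and targeted methyltransferase patches, excluding Agrobacterium plasmid DNA. Replace the enzyme if low or partial methylation fails to rise. If methylation starts high, or rises without extra light, rely on demethylation or test gain of methylation in budding yeast, which has no cytosine methylation of its own.

There, integrate the element ahead of AUR1-C, supply dCas9-MQ1(Q147L) with targeting or scrambled guides, and grow in darkness at 28 °C on aureobasidin A, beginning at 50 ng/mL. Require at least six of eight colonies to agree, across two replicates and two strains. Check that 5-azacytidine suppresses activation while LAP1 yeast keeps growing.

For next month, divide the tray between the methyltransferase and TET1cd sets, reserving a dead-enzyme patch beside each of the three TET1cd guides.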